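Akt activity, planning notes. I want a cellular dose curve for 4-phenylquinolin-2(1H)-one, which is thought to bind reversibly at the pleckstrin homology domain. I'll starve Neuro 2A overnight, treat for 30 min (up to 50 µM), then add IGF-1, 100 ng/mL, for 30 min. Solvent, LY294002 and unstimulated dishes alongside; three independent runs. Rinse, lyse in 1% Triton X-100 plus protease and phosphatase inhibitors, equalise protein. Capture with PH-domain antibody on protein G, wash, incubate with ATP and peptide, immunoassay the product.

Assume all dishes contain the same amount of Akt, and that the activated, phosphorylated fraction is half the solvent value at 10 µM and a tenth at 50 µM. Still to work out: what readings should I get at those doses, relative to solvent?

I should get roughly 50% of the solvent reading at 10 µM and 10% at 50 µM, after background subtraction and within the assay's linear range.

Rinsing, lysis and bead washes will remove a reversibly bound compound, so it should neither compete appreciably with the capture antibody nor inhibit the final reaction. Losing it does not erase its effect, because that is recorded in Akt's phosphorylation state. Phosphatase inhibitors preserve that state, and washed beads lack the membranes and upstream kinases needed to activate more Akt. With equal Akt captured, peptide product follows the activated fraction. The curve will therefore report how much activation was prevented in the cells, with LY294002 and unstimulated dishes both reading low.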